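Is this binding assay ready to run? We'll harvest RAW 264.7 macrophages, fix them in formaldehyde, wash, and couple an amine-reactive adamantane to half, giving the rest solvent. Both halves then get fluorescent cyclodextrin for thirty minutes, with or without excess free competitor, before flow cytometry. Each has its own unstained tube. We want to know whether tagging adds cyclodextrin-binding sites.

Best answer: Macrophage autofluorescence is the usual worry, but your unstained tubes account for it.

I paused over the tagged-versus-untagged comparison, because an experimental tool can provoke a response that gets attributed to something else. Fluorescence filming, for instance, can stall mouse eggs carrying extra chromosomes, making them seem inherently unable to divide. With your line, two days of growth in the adamantane sugar Ac4ManNAda raises CD11b, CD86 and F-actin without cyclodextrin. That activation can pass for recognition in capture assays, which therefore need tag-only and sugar-only controls.

Activation requires a living cell, though, and yours are fixed before they ever meet adamantane. They cannot make receptors, build actin or engulf the probe in response.

So yes, run it as written. Subtract each half's unstained background, compare tagged with solvent-treated cells, and read the extra signal that competitor removes as added cyclodextrin binding.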